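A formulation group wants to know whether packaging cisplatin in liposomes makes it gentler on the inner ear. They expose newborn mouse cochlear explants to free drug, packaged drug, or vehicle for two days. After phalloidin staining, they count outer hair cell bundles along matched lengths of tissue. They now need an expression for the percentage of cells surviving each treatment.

Visible bundles come from intact cells and from cells that cisplatin has decapitated, leaving no body. Counting both overstates survival. If a fraction d of B bundles lack bodies, intact cells number B × (1 − d). Dividing treated by control gives:

Intact survival = bundle-based survival × (1 − treated d) / (1 − control d).

Expect d to be several percent with free drug, but measure it for each group. Co-stain for myosin VIIa, inspect successive confocal planes, and count only bundles joined to a labeled body.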